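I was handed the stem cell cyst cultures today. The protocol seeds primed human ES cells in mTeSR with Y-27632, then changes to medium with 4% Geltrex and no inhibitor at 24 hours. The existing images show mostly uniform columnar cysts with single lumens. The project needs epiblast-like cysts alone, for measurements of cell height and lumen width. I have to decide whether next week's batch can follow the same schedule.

Does the day-long wait before the matrix matter? It would if I needed germ cell-like cells, which fail to appear with such a late overlay. For those I would add 4% Geltrex about 2 hours after seeding, keeping Y-27632 present until 24 hours. But this project wants only epiblast-like cysts, and a late overlay suits that. Moving it earlier would give me irregular, mixed-lineage structures that spoil the measurements. I will seed as written, add Geltrex when I remove the inhibitor the next day, renew it daily and measure the columnar cysts.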